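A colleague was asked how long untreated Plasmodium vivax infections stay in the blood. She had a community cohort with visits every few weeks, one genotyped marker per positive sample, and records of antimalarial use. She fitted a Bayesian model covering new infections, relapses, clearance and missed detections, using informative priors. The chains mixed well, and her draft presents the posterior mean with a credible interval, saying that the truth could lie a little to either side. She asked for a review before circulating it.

These records arise when occasional, imperfect tests sample an infection that can persist, or clear and return from the liver with the same marker. One long infection and several brief ones linked by relapses can therefore leave identical records. The model tends to prefer the brief ones, shortening both duration and time to relapse. Good mixing and informative priors do not rule this out.

My main request is to stop describing the error as symmetric. The draft should say, "This estimate is a probable lower bound on the mean duration detectable by genotyping, and the true mean may lie well above the credible interval." It should add that relapse frequency is probably overstated.

To judge how much longer infections might last, she should simulate her visit schedule with true durations up to several times her estimate, varying the duration distribution's shape, detectability and relapse rate. She should refit with unchanged priors and plot estimates against true values. Every duration that produces an estimate like hers remains plausible. The bias is known from one model family, so she can relax the wording if her simulations recover long durations.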